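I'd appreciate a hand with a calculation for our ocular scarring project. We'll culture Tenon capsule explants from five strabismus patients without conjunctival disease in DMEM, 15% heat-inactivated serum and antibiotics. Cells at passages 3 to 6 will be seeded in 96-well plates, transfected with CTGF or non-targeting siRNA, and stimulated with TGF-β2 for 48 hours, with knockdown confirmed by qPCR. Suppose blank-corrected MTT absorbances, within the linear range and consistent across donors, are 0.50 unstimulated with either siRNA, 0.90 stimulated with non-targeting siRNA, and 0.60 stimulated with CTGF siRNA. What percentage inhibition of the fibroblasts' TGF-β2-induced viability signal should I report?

Let's follow the signal from the tissue to the plate reader. We start with Tenon explants, from which fibroblasts migrate and multiply. Blood cells and any stray epithelium are largely left behind by passages 3 to 6 in serum-containing DMEM, so we can reasonably attribute the signal to fibroblasts.

Next we transfect, and here we could lose cells to toxicity that would masquerade as inhibition. To explain a fall from 0.90 to 0.60, CTGF siRNA would have to remove about a third of the signal regardless of stimulation. We see 0.50 with either siRNA in unstimulated wells, so that explanation fails, and both arms share a baseline.

We then add TGF-β2, wait 48 hours, and let the cells turn MTT into formazan, which we dissolve and read. The blank removes the medium's contribution, and we are within the linear range. Could the extra formazan come from more metabolism per cell as well as more cells? It could, perhaps appreciably, since TGF-β2 enlarges and activates fibroblasts. That would matter if we claimed a percentage inhibition of cell division, but you are reporting the viability signal, which includes both.

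Finally, we decide which part of the absorbance belongs in the calculation. Of the 0.90 in stimulated controls, 0.50 would have been there anyway, leaving an induced signal of 0.40. With CTGF siRNA, the induced signal is 0.60 minus 0.50, or 0.10. Dividing the 0.30 drop by 0.90 would give 33%, but that describes the reduction in total stimulated signal, baseline included.

So we calculate 100 × (0.40 − 0.10) / 0.40 = 75%. Report that CTGF knockdown inhibited the TGF-β2-induced increase in MTT viability signal by 75% at 48 hours, relative to non-targeting siRNA.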